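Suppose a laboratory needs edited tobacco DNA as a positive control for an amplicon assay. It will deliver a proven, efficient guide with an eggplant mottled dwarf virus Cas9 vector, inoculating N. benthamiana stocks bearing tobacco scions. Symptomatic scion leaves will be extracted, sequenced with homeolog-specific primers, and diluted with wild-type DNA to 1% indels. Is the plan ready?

Confusion between tobacco's two gene copies is the obvious concern, but the primers separate them.

The arrangement resembles those that sacrifice yield by following the expected direction of transport. Tobacco edits about three times better as a rootstock beneath an inoculated, healed N. benthamiana scion, probably through fuller infection. Regeneration roughly halves the yield again, apparently because infected cells form shoots poorly. Such losses matter when success depends on how much editing survives.

Here the scion may well edit at only around 15%, but the material is to be diluted to 1%, and no plants are regenerated. A higher yield would merely change the dilution. Proceed as written: heal, inoculate, harvest symptomatic leaves, and dilute according to the measured indel fraction.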